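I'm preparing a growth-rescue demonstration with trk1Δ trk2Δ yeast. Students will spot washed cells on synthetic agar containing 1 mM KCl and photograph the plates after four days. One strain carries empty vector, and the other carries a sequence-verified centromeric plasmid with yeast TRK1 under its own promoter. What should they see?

You're judging function at one customary concentration, which can hide a responder that needs more. Some embryonic neurons, for instance, seem indifferent to a guidance protein at a dose that repels their neighbours, yet respond to five times as much.

That error requires a target weaker than those the test was designed around. The cardiac channel hERG can be one, rescuing at about 5–10 mM KCl but not at 1 mM, although mixed reports mean its users must check locally.

Your plasmid, however, restores yeast's own high-affinity transporter, exactly the kind of protein that low-potassium selection suits. Use the 1 mM plates as planned. Students should see clear growth with TRK1 and little or none with empty vector.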